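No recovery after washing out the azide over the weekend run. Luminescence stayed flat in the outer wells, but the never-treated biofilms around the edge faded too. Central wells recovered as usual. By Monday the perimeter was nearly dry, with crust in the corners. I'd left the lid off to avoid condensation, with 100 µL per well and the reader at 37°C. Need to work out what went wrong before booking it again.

Evaporation is almost certainly what went wrong. The untreated edge wells faded too, the perimeter dried to a crust, and the central wells recovered normally. An uncovered 100 µL won't reliably last a weekend at 37°C, and concentrating salts would have stressed the films well before they dried. Nothing here suggests changing the azide dose or washout.

For the repeat, keep the plate covered. Use a prewarmed lid and, if the reader allows it, set the top heater 1 to 2°C above the bottom to prevent condensation. Otherwise, coat the inside of the lid with 0.05% Triton X-100 in 20% ethanol, drain it and let it dry in the hood. Light fogging matters much less for luminescence than for absorbance anyway.

Assuming a 96-well plate, use the inner 60 wells and fill the perimeter with 200 to 300 µL of sterile water. Raise the sample volume to 150 to 200 µL, matched across all wells because depth affects oxygen supply, and spread treated and control wells across the plate.

Before booking another weekend, run a medium-only plate for the same duration in a dry 37°C incubator, or overnight in the reader if it's free. Weigh it before and after, and compare volumes in the outermost sample wells with the centre. I'd aim for less than about 10% loss from sample wells over the full run. If it's worse, use a humidity cassette or a clear gas-permeable seal, checking that untreated films stay bright, since luciferase needs oxygen. Failing that, keep the plate in a humidified incubator and take intermittent readings.

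Exclude the outer wells from this run. The central wells show that recovery occurred, but they probably lost volume too, so treat their rates and late values cautiously. Check when they reached a plateau: if it was within the first night, a shorter booking will do.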